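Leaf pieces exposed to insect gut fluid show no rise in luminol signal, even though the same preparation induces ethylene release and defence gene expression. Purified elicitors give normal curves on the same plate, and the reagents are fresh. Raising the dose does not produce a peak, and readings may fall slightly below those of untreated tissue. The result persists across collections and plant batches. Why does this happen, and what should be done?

The gut fluid is most likely interfering with detection, and dialysis is the first fix I'd try. Ethylene and gene induction show that the tissue perceives it, and readings below the control suggest that even background light is being suppressed. Gut fluid can contain small molecules, such as antioxidants and pigments, that compete with luminol or quench its light, along with catalase and other enzymes that consume hydrogen peroxide. Raising the dose adds more of these too.

The quickest test needs no leaves. Read your luminol and peroxidase mix with and without 1 to 10 µM hydrogen peroxide, adding buffer, untreated fluid, dialysed fluid, fluid boiled for ten minutes, or a 3 kDa filtrate. Use your working concentration, read immediately and check the final pH, since luminol is very sensitive to it. Signal loss with untreated fluid confirms interference. The cause may differ between insects: recovery after dialysis points to small molecules, while recovery after boiling or filtration points to an enzyme.

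For small molecules, dialyse overnight against several changes of cold water (3.5 kDa cut-off). Apply the fraction inside the tubing at about 1:100 and follow the response for five hours, as it may be slow. Dialysis can lose small elicitors such as fatty acid conjugates, so if activity disappears, try C18 cleanup, which retains them while polar antioxidants wash through. Use the boiled or filtered preparation only if the test points to an enzyme. You can also run a dilution series from 1:10 to 1:1000, but quenching can persist at high dilution while the elicitor weakens. Check that each treated preparation still induces ethylene.

If the peroxide signal is unaffected, apply a purified elicitor to leaves with and without the fluid. A smaller burst then suggests that the fluid suppresses the plant's ROS production, provided it isn't degrading the elicitor. Repeat with an unrelated elicitor to check, then fractionate to find the suppressor. An unchanged burst suggests that the fluid simply activates defence with little extracellular ROS.

If cleanup fails, try DAB staining of treated leaves, with wounded controls, or use ethylene and gene expression as your readouts. Amplex Red also depends on peroxide and peroxidase, so it needs the same interference check. For now, don't report the flat trace as evidence that there is no burst.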